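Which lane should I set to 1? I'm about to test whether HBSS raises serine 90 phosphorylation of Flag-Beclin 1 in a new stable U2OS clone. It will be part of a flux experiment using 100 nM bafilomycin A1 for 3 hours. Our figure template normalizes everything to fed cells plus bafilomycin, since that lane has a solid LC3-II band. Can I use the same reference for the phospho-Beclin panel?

Use fed cells plus vehicle for that panel. Bafilomycin under your conditions raises S90 phosphorylation of Flag-Beclin 1 in fed U2OS cells, so the template would define a stimulated sample as the baseline. Your HBSS effect could then look modest or even absent.

Load fed and HBSS samples, each with and without the inhibitor. Work out phospho-S90 over total Beclin 1 for every lane, then divide the HBSS vehicle ratio by the fed vehicle ratio. If the fed band is too faint to quantify, show the two ratios directly and skip the fold change. Get flux from the gain in loading-corrected LC3-II with the drug in each medium.

I wouldn't rescue the template by cutting the incubation to an hour, as it is unproven that a shorter exposure avoids the effect. Show the fed bafilomycin lane so that readers can see what the drug does in your clone, and take the starvation result from the vehicle pair.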